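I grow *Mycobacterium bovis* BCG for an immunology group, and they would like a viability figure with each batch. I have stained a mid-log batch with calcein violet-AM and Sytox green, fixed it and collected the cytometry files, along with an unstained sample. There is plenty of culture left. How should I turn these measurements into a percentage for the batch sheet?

A quick quadrant analysis could understate your batch's viability by calling healthy cells double-positive, and a result of 60–70% would be easy to excuse as poor loading or fixation damage. In closely related *M. tuberculosis*, those losses are small, and exponential cultures read about 90–95% calcein-only and 0–5% Sytox-only. Start with that expectation, although it comes from one laboratory's H37Rv and needs verifying for BCG.

Put over 95% of your unstained events in a double-negative gate and take the calcein threshold from there. Next, display the stained batch and shape the live gate around its entire live cluster, including the background Sytox signal. Use spare culture to prepare single stains for spillover and dual-stained, heat-killed cells for the dead gate.

Then check that samples made with 0, 25, 50, 75 and 100% killed BCG return those proportions. This matters especially if your culture clumps, since one event can contain both live and dead cells.

Report the calcein-only percentage alongside culture age, because older cultures can accumulate double-positives. If your colleagues need colony-forming units, plate the batch as well.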